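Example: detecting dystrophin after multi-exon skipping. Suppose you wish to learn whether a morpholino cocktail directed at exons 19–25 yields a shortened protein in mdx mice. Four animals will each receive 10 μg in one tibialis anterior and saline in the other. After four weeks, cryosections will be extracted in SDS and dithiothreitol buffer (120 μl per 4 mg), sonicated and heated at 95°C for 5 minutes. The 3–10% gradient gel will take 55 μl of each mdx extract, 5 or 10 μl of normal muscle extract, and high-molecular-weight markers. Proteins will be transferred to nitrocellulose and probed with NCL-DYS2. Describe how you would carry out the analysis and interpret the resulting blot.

I first work out what product to expect. The mdx stop codon lies in exon 23, and removing exons 19–25 eliminates it while preserving the reading frame. The deletion removes roughly 380 amino acids, taking dystrophin from 427 kDa to about 385 kDa. NCL-DYS2 recognises the C-terminus, which this protein retains and the prematurely terminated product lacks.

Could I resolve a shift of about 10%? A 3–10% gradient should manage it with a long run. The heavier mdx loads may bend or shift bands somewhat, so I would put normal extract alongside and, if the shift looked marginal, mix a little into saline-treated mdx extract as a load-matched size reference.

Could revertant fibres supply a misleading band? They do make shortened dystrophin, but usually account for only about 1% of fibres or fewer, and the opposite leg shows that background. I would also expect the anti-mouse secondary to detect endogenous immunoglobulin, but its reduced chains run near 50 and 25 kDa, far from the region of interest.

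I would run each animal's treated and saline extracts side by side, use a long wet transfer, and check transfer with Ponceau and loading against myosin. After blocking, I would apply NCL-DYS2 and a labelled secondary, then take unsaturated exposures. With equal extraction, the 5 and 10 μl normal lanes correspond to about 9% and 18% of normal dystrophin in a 55 μl load, allowing a rough estimate of restoration.

I would read a band just below normal dystrophin, present in treated muscles and absent or very faint in their saline partners, as the induced shortened protein. It will probably be much weaker than normal per unit of tissue. RT-PCR and sequencing across the exon 18–26 junction would establish the exact skip, while a blank lane with good standards would mean only that any protein is below detection.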